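A hasty reader would label an extract of broken staphylococci "total peptide", assuming that it holds the surface pool plus the interior. For phenol-soluble modulins, it actually yields less than washing intact cells, possibly because these peptides adhere to debris that is spun away.

Likewise, a soil's heavy mineral fraction seems merely cleaner once the salt used to separate it has been rinsed out. But the rinses take organic carbon too, in amounts that vary between soils. Each preparation understates what the starting material held.

**Exercise**

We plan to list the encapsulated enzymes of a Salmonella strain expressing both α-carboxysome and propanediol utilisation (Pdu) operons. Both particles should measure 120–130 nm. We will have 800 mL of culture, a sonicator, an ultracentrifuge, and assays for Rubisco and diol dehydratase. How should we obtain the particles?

**Solution**

A complete list is wanted from a process that discards most of the sample, and losses seldom fall evenly. Here an entire particle population can go the way of the peptides or carbon, leaving its enzyme wrongly off the list.

Despite matching sizes, each compartment's usual purification gives no detectable activity from the other. The mechanism is unknown. Nor can we skip the cleanup, as with soil, because free enzyme must be removed.

Split the culture equally before lysis, and run both protocols unmodified. For carboxysomes, sonicate in their standard buffer, clarify, pellet at 47,000 × g, and separate on 10–50% sucrose. For Pdu compartments, shake for 50 minutes in their B-PER II and lysozyme mixture, clarify, pellet at 20,000 × g, and wash. Test each product for both Rubisco and dehydratase.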